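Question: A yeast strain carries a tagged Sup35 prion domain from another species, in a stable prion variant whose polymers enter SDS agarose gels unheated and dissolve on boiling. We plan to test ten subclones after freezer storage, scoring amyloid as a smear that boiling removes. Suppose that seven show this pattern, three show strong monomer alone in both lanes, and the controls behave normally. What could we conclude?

Model answer: A fixed pattern is being used to sort positives from negatives, which undercounts whenever some true cases cannot produce it. Among uncharacterized prion domains that is a real risk, since some amyloids persist through boiling, and some need boiling before they will migrate.

The foreign origin of this domain brings that risk to mind. However, this very construct and variant are known to meet both halves of the criterion, so retained polymers should be recognized. Conventional scoring is adequate. We would conclude that seven subclones retain the amyloid, and that three have none detectable under these growth conditions.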